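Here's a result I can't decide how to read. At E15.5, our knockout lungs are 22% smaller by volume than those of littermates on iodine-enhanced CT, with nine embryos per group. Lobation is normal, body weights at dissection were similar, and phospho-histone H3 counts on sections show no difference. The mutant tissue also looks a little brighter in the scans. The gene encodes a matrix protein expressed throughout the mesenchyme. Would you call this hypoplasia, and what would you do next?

I wouldn't call it hypoplasia yet. That implies less tissue or fewer cells, and so far you have a smaller volume after processing. I'd consider three explanations, in this order.

- The mutant lungs may shrink more during preparation. Iodine shrinks tissue, especially when unbuffered, and an altered matrix could make that depend on genotype. The same tissue packed into less space would also look brighter. Buffered Lugol's or hydrogel stabilisation should narrow the gap.
- They may be more compact in life, with narrower airways or less hydrated mesenchyme. That would be a real phenotype with a normal cell number.
- They may truly have fewer cells. Normal phospho-histone H3 at E15.5 doesn't exclude an earlier growth deficit, reduced branching or increased cell death.

Start with the scans you have. Segment lumen and tissue separately, then compare tissue volume multiplied by mean attenuation above background, within staining batches. Packing the same material into 78% of the volume would raise that attenuation by about 28%. Similar totals would favour compaction, although the matrix defect could also change iodine binding. Check nuclear density on your existing sections too.

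The deciding experiment is to collect fresh lungs from at least three litters, blind to genotype, and photograph and weigh them before fixation. Use the left lung for total DNA as a measure of cell number, and follow the right through fixation and staining, imaging at each step. Process littermates together with identical timings.

If fresh size and DNA are both normal and the gap opens during processing, it is differential shrinkage, which may itself point to altered tissue mechanics. Smaller fresh lungs with normal DNA indicate compaction or reduced luminal fluid. If lung weight and DNA are both low relative to body weight, call it hypoplasia, then count branch tips at E12.5 to E13.5 and stain for cleaved caspase-3. Until then, I'd write “reduced lung volume on iodine-enhanced CT”.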